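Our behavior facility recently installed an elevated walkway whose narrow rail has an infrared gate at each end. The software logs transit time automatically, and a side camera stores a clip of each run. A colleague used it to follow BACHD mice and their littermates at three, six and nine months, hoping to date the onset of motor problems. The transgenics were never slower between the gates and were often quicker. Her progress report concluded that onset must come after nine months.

Score the stored clips for foot slips and falls before assigning any age of onset. Infrared gates share the stopwatch's blind spot, because they give a stumbling dash a better score than a careful walk. From about 2 to 12 months, BACHD mice can finish such tasks ahead of controls while slipping more and performing worse on the rotarod. Young N171-82Q mice can be similarly quick on the pole, although males later become slow. Waiting for slowness therefore makes sense only for certain models, ages and tasks.

Have someone unaware of genotype count the errors on each run. At every age, plot each mouse's mean errors against its mean transit time, and test both measures two-sided, allowing for repeated observations of the same animal. Extra slips at three months would mean that impairment was already present, however brisk the crossing.

Not all laboratories find this quickness, and the evidence for it comes from previously untested animals. Run a small fresh cohort on this walkway to see whether practice has changed the pattern.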